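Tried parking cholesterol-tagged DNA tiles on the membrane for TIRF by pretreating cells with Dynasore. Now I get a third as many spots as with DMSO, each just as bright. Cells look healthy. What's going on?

My best bet is that Dynasore is reducing how many tiles insert. Pretreatment with endocytosis inhibitors can lower surface binding of DNA nanostructures as well as uptake, even with synthetic anchors, so swapping drugs may not help. The cause is uncertain, but besides inhibiting dynamin, Dynasore lowers labile plasma membrane cholesterol and disturbs lipid organisation, which could affect your anchor. Fewer spots of unchanged brightness fits fewer landings and argues against general quenching or extra clustering.

The next candidate is interference in solution. Dynasore binds detergents and serum proteins and can precipitate, so it may sequester cholesterol-tagged tiles. Use fresh, fully dissolved drug, and keep both arms serum-free, since albumin and lipoproteins mop up tiles too. The third possibility is geometry: Dynasore affects actin and spreading, and TIRF only sees tiles that reach the underside. Count spots per unit footprint area and check the top surface by confocal. If binding there is normal, label in suspension and let the cells settle onto coated glass.

The quickest way to separate the first two is to change the order of addition. Compare your current protocol with pretreatment followed by a quick rinse and five minutes of drug-free labelling, and with labelling first, washing, then adding Dynasore. Give each a matched DMSO control and count immediately and after 20 minutes. If rinsing restores the count, suspect interference in solution, although a rapidly reversible membrane effect could look similar. If only labelling first works, the membrane has probably changed. Tiles with and without Dynasore on a supported lipid bilayer will show whether the loss needs cells at all.

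Labelling first is also the likeliest fix. Bind for 10 to 15 minutes in the cold, wash, add your usual Dynasore dose (typically 80 µM), and warm up with it present. Confirm the block with fluorescent transferrin.

If spots still disappear, drop the drug and image promptly at room temperature, which slows uptake considerably. For work at 37°C, try dynamin K44A expression, as Dyngo-4a shares some of Dynasore's side effects. Check your DMSO movies first, though: if tiles stay on the surface long enough, you need no inhibitor.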